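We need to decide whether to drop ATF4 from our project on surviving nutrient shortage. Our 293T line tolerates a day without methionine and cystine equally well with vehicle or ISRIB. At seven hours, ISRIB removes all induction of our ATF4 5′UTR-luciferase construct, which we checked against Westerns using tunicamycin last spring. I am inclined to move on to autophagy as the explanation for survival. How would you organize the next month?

Spend the first week finding out whether the surviving cells actually lacked induced ATF4. In this medium, ISRIB can flatten luciferase while leaving the endogenous protein partly elevated. Starvation induces the reporter weakly, so it has little room to show a remaining response, and your tunicamycin validation does not transfer.

Set up fed, starved and tunicamycin-treated cultures, each with and without ISRIB. Harvest for luminescence and an ATF4 Western together at seven hours, and again later in the survival window. Inspect the reporter's fold induction first. Then compute (S − I)/(S − U) separately for light and bands, where S is stress alone, I is stress plus drug and U is unstressed. Distrust the ratio if S − U is near replicate noise.

Let the Western decide the remaining weeks. If tunicamycin induction is blocked but starved cells retain elevated ATF4, the drug is active and ATF4 is still a candidate. Test survival after a verified knockout before switching projects. Evidence for this mismatch is limited to one line and dose, so measure its extent in yours.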